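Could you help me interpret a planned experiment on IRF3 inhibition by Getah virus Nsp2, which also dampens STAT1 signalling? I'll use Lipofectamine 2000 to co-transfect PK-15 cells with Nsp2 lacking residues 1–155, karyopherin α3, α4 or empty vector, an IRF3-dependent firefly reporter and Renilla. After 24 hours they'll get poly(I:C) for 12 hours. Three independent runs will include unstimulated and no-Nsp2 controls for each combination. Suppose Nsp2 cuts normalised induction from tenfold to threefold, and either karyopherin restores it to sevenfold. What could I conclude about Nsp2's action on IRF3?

Let's draw two routes to a lower signal. Nsp2 could hinder IRF3 itself, or it could block STAT1 and remove the boost that secreted interferon gives through RIG-I, MDA5 and IRF7. Twelve hours allows some feedback, but to explain our result it would have to supply most of the induction and also be restored by both karyopherins. That fits poorly. Poly(I:C) activates existing IRF3 without needing interferon, and α3 and α4 import IRF3, whereas activated STAT1 mainly uses α5, also called KPNA1. Lost feedback might contribute to the residual inhibition, but it is unlikely to explain the rescue.

Could extra karyopherin simply raise the reporter regardless of Nsp2? It would need to do so more than twofold, and our matched no-Nsp2 wells would show that directly. If those stay near tenfold, the rescue reflects relief of inhibition.

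We can then conclude that this Nsp2 construct inhibits IRF3-dependent transcription without needing residues 1–155, and that either karyopherin recovers a little over half the lost induction. The likeliest reading is interference with karyopherin-mediated nuclear import of IRF3. Claiming physical competition for the karyopherins would take binding and localisation data.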